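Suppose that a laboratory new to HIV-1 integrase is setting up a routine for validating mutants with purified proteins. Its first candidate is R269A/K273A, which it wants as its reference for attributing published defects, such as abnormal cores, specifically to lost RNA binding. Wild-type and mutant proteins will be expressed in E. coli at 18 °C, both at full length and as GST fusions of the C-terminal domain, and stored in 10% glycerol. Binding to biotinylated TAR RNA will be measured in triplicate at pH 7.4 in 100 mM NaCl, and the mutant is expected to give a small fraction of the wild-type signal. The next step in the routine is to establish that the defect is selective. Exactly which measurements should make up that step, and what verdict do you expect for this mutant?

A weak TAR signal would show that the substitutions impair RNA binding, but selectivity depends on what else they impair.

Misfolding is unlikely for two exposed residues near the end of the domain, although altered assembly could reduce binding indirectly. GST dimerises and could mask that change, so assembly must be judged with full-length protein. Lost positive charge could also weaken DNA binding and catalysis.

Normal folding, tetramers, catalysis and LEDGF/p75 binding would make a selective verdict tempting. However, LEDGF binds mainly the catalytic core, and none of those results shows that the altered surface has no other partner. A basic patch that binds RNA phosphates can also bind an acidic protein. The host factor INI1/SMARCB1 is the pertinent case, because its acidic Rpt1 region binds the integrase C-terminal domain, and INI1 enters virions and is implicated in particle formation. Losing that contact would offer a competing explanation for abnormal cores while leaving the customary controls intact.

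The step should therefore compare mutant and wild type by circular dichroism, size exclusion with light scattering, viral DNA binding, 3′ processing and strand transfer, LEDGF binding and, decisively, a binding titration against an INI1 fragment containing Rpt1. That titration should use both integrase formats alongside TAR, at pH 7.4 in 100 mM NaCl. Two precautions matter: confirm that the proteins are free of bacterial nucleic acid, which could preferentially accompany wild type and block or bridge binding, and include GST alone to define background.

The expected verdict is that the mutant is not selective. It will probably fold, assemble and retain appreciable catalytic activity, yet lose INI1 binding along with TAR binding. Confidence is moderate, since the shared dependence on these residues is inferred. If confirmed, the mutant could serve as a binding-defective control, but could not attribute abnormal cores specifically to lost RNA binding.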